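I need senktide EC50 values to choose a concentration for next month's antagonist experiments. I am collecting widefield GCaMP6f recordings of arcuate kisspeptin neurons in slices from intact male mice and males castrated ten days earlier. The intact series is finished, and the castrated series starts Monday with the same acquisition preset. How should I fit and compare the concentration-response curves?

Before Monday, test your highest concentration on a castrated male's slice and look for saturated pixels. Castration can raise resting fluorescence severalfold, even with a constitutive promoter and no apparent increase in indicator protein or event frequency. The magnitude is uncertain, but your preset could clip peaks, creating a false plateau and an artificially low EC50.

If it clips, reduce illumination until baselines resemble your intact recordings, leaving exposure and gain unchanged. Note the power and retest. Then fit Hill curves to unclipped ΔF/F0 responses and compare log EC50 across animals.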